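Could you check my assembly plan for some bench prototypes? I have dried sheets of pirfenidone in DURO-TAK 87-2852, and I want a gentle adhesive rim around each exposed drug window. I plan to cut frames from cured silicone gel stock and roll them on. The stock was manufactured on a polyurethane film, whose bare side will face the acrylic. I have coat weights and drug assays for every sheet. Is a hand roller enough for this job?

Roll the frames on as planned, with the bare polyurethane pressed firmly against the acrylic. Ordinary lamination suits this construction.

Lamination causes trouble when already cured silicone gel is laid directly against an acrylic drug matrix. The gel probably releases from acrylic much as it does from skin, so it can stay behind when the patch comes off. That design calls for coating liquid silicone onto the thoroughly dried matrix and curing it there. Your gel is already anchored to a film, and the only new joint is between that film and a pressure-sensitive acrylic, which is made to grip such surfaces.

Cut the frames with the protective liner still covering the gel. Lay the matrix flat, expose its adhesive face, and position each frame film side down. Work the roller from one edge to push out air, then trim the outline. Finish with your normal handling check by pressing a few prototypes onto a test surface and peeling them away. You do not need an extra coating or heating step.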